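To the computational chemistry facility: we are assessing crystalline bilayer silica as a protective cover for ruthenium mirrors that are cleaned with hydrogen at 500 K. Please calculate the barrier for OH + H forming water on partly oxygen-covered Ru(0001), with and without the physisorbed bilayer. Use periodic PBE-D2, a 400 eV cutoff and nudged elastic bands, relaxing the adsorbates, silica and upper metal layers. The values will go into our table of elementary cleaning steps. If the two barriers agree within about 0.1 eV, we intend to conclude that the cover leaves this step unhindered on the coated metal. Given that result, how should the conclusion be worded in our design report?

A nudged elastic band gives the energy needed to get from one chosen arrangement of atoms to another. Here it starts with OH and H already side by side and ends with water on the metal. To reach a statement about mirrors, we must ask what could differ while that number stays the same.

The functional and cutoff introduce errors, but much of the error should cancel between such similar calculations. The tolerance matters somewhat more. At 500 K, 0.1 eV corresponds to about a factor of ten in rate, so agreement means only broadly similar speeds.

Now consider what relaxing the silica means in a repeating cell. Every copy reacts at once, and the weakly bound sheet can rise or slide as a whole to make room, paying only the small adhesion cost of one cell. On a mirror, one reaction happens beneath an extended sheet held down by its surroundings. That stiff sheet must bend locally or stay put. The calculation could therefore give matching barriers because it lets the cover move out of the way too easily. Comparing silica positions along the path would show such movement, but the two barrier values alone cannot.

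Lastly, hydrogen must get in and water must get out. Those are separate steps and do not invalidate an entry for water formation, although trapped water could split again and slow the net cleaning.

I would write: “With the silica free to relax in a periodic cell, PBE-D2 barriers for OH + H agree within 0.1 eV, about tenfold in rate at 500 K. This does not establish that the step is unhindered on coated mirrors, because whole-sheet movement in the model may understate local confinement. Hydrogen entry and water escape were not assessed.” I am confident this limit is warranted, though actual hindrance remains unproven.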